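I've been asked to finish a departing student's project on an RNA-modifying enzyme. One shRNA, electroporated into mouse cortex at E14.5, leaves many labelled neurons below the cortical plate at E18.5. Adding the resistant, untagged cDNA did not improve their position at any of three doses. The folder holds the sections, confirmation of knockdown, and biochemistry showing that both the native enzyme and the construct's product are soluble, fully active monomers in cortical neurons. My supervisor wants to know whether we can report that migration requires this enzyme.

Writing this up from the knockdown images would credit the gene with a defect that the hairpin may be causing some other way. The failed rescue is a warning, and I need to decide whether there is any reason to discount it.

There would be one if the enzyme belonged to an obligate complex. A subunit put back alone can run short of its partner and stay insoluble or inactive, and I would then co-express the two before judging the hairpin. But this enzyme works as a monomer, and the added copy is soluble and active in these very cells. I have no partner to supply. The ordinary rescue was the right design, and an off-target effect is the leading explanation.

I'll follow it up in the standard way.

1. I'll stain the existing sections to confirm that the stalled neurons express the added enzyme at roughly normal levels, and check that its promoter turns on as early as the hairpin's.
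2. I'll express the cDNA without knockdown, in case excess enzyme stalls neurons too.
3. I'll choose two new hairpins against other parts of the transcript and verify that they deplete the protein at least as well as the first.
4. I'll electroporate them at E14.5 alongside the original and a non-targeting control, keeping total DNA equal and using several litters.
5. At E18.5, I'll count the fraction of labelled neurons in the upper cortical plate, blind to group, with each embryo as one replicate.

If the new hairpins leave migration intact, I'll put the original defect down to off-target activity. If they reproduce it, I'll repeat the rescue against them with the resistant cDNA alone. For today, my answer to my supervisor is that we can't make the claim.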